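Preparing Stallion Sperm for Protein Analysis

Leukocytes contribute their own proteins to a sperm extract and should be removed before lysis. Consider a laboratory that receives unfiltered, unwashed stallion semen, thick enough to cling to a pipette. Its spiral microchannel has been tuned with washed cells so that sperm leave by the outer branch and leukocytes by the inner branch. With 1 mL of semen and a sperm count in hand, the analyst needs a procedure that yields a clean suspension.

The obvious procedure is to dilute heavily and run the sample once. With viscous semen, however, this can leave most leukocyte-sized particles in the product. Their stream moves outward while the sperm stream stays put, so excellent recovery can accompany almost no separation. Gel-like material probably persists after dilution and occupies the inner wall, an effect that a calculated bulk viscosity would miss. Recirculation appears to break up and discard this material.

1. Let the sample drip and measure its thread. Up to 2 cm indicates low viscosity, 2-4 cm intermediate, and over 4 cm high. Anticipate interference in both upper grades.
2. Dilute the 1 mL to 50 mL. For test runs, add fluorescent 10-µm beads to represent leukocytes and 6-µm beads to trace sperm.
3. Check the dead volume. Four passes, each roughly halving the liquid, leave about 3 mL, and the system must hold back less than that. Parallel chips hold back more.
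4. Pump at the rate established with washed cells. Discard the inner output and return the outer output to the inlet, planning on four passes.
5. Continue through poor early results. The first pass or two chiefly condition the fluid, and useful removal comes afterward.
6. Count sperm and beads after every pass, and image the channel to confirm that the large beads regain the inner wall.
7. Calculate cumulative carryover as c1 × c2 × … × cn, where each c is the fraction of incoming large beads retained in that pass. Measure every term, because reusing the first badly understates the eventual purification.
8. Stop at the required purity. If focusing never recovers, increase the dilution or prewash.

The evidence for this behavior is narrow and the mechanism unproven, so verify the procedure with stallion leukocytes on your own chip. It does not select live or motile sperm.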